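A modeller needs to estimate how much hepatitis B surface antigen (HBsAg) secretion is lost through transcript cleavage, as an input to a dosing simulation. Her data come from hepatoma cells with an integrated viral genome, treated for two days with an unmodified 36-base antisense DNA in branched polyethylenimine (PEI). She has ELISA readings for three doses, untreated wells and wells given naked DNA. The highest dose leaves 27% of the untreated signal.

The parameter follows from tracing what happens to the signal. Let untreated cells secrete U. Complexes of branched PEI and DNA of this length can reduce secretion regardless of sequence, leaving a fraction f, often around 0.4 to 0.5. Targeting then removes a fraction k of the remainder. If these effects multiply, the treated signal is

T = U × f × (1 − k).

Dividing by U leaves f and k entangled. Naked DNA cannot separate them, since the suppression requires the complex. A non-targeting complex has k = 0, so its signal is C = U × f. Therefore,

k = 1 − T/C.

Obtain C at every dose, matching length, strandedness, backbone and PEI-to-DNA mass ratio. Do not assume that f approaches one at the lowest dose, because the suppression can be nearly flat. If C were 45% of untreated, k would be 1 − 27/45, or 40%, instead of the apparent 73%.

The typical f rests on limited evidence, so use local measurements and report T/U and C/U too. Before attributing k to cleavage, confirm that the transcript falls relative to the matched control and that knockdown persists with another carrier.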